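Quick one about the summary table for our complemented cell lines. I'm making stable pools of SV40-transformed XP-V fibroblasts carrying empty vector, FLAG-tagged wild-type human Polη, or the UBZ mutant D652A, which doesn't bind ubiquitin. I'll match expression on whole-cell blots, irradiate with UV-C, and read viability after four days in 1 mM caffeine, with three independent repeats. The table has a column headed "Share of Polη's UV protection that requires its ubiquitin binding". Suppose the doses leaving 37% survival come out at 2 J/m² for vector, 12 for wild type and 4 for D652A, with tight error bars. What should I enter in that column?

Start with what the numbers measure. Wild type raises the tolerated dose by 10 J/m² over vector, and D652A raises it by 2, so the mutant loses 80% of that gain. The figure depends on the scale: using killing per unit dose, the reciprocal of these values, the loss is 40%. Any percentage therefore needs its definition attached.

Now consider what else could make the mutant protect poorly. Too little protein is largely covered by your matched blots, although they do not show how much is properly folded in the nucleus. An odd integration site is unlikely, because pools average over many. Caffeine sensitises cells lacking Polη function, but that is its purpose here, and every line receives it. With tight repeats, you can trust that the substitution impairs protection.

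The heading claims something further, that the impairment comes from losing ubiquitin binding. Knowing that D652A cannot bind ubiquitin does not tell you that this is its only defect. Changing that residue could also disturb the domain's shape or its contacts with other partners. Imagine that ubiquitin binding were mostly dispensable, but the altered domain hindered the polymerase at stalled forks. You could get exactly 2, 12 and 4, with identical blots.

Nothing in this design separates those explanations, and more repeats would not help. Attributing the loss would take independent ways of removing binding that all cost the same protection. If another equally nonbinding mutant protected well, much of your 80% would have a different cause.

Enter "Not determined", with the footnote: "D652A lost 80% of the wild-type gain in D37 over vector (vector 2, wild type 12, D652A 4 J/m², in caffeine)." That describes the mutant reliably. Additional effects of the substitution are an unproven risk, but I am confident this one allele cannot establish the share that requires ubiquitin binding.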